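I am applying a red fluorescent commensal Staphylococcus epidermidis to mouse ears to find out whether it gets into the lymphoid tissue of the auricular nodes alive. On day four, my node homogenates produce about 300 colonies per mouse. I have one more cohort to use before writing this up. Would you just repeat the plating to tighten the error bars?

I would plate only half. Bacteria stuck on the capsule or in connecting lymphatics can produce hundreds of colonies, so more plates cannot establish entry.

Fix the remaining day-four nodes untrimmed, section them throughout, and stain for B220 and CD3. Image each section completely, including its borders. Record, per mouse, how many intact bacteria occupy surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. Cocci within those zones, backed by growth on plates, support live entry. If they appear only at the edges, you have shown drainage alone.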